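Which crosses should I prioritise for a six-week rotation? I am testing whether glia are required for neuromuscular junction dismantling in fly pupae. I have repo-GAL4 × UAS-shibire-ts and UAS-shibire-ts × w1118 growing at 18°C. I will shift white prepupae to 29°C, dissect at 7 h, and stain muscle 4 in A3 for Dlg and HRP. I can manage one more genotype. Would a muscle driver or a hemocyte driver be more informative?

**Best answer:** Use that slot for repo-GAL4 × w1118, and restart the other two crosses beside it. Under your conditions, repo-GAL4 without shibire can leave roughly half to two-thirds of junctions undismantled while UAS-only animals look nearly normal. Most of your apparent glial requirement could come from the driver stock. The evidence is from one laboratory, so measure your own baseline.

Shift all three genotypes together. Score postsynaptic arrest as continuous Dlg around boutons without filopodia. Separately, score presynaptic arrest as at least two distinct, linked boutons in HRP. For each, report the experimental proportion minus the higher control proportion, with a confidence interval from resampling whole animals. Check developmental landmarks too.

If the driver alone gives almost no arrest, carry on. If it gives a lot, backcross or switch, since more dissections cannot lift the ceiling on your effect. Test Gliotactin-GAL4 alone as soon as you can, because you will want confirmation from an independent driver with a low baseline. The other tissues can wait.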